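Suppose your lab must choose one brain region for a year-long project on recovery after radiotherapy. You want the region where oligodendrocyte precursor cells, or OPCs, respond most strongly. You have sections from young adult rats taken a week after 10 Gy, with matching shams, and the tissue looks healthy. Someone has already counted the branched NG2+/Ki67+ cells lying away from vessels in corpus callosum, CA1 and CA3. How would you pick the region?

Your first instinct is probably to calculate three fold changes and take the largest. But think about which cells you would be ranking. Dividing microglia can carry NG2 labeling, even in healthy-looking tissue, and most of them stay branched. In rats like these, they become about eight times as numerous a week after exposure. They tend to inflate your ratios, and probably do so most in gray matter, where dividing OPCs start out roughly ten times sparser. Your ranking could change once you take them out.

So before choosing, you must exclude Iba1+ cells. Go back to the irradiated animals and their age-matched shams, and put Ki67, NG2 and Iba1 on the same sections. CD68 will not do, because it misses too many microglia.

Next, collect confocal planes about half a micrometer apart. At each Ki67+ nucleus, ask which label actually wraps around it, since an NG2+ process may simply be passing by. If Iba1 surrounds it, you have a microglial cell or macrophage, with or without NG2. If it has NG2, lacks Iba1 and is off the vessels, you have a presumptive OPC. Test that assignment on extra sections with NG2, Iba1 and PDGFRα. Almost every NG2+/Iba1− cell should have PDGFRα.

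Now tabulate both dividing populations per cubic millimeter by region, age and time point. Within each region and group, let c be the Iba1+ share of the NG2+/Ki67+ cells. The corrected fold change is the pooled fold change times (1 − c_treated)/(1 − c_sham). Choose your region from those values and their uncertainty.

You have to measure c, because there is no dependable standard value. If you cannot restain, you are ranking proliferating NG2+ cells, which may include OPCs and microglia. And whichever region wins, showing that it gains OPCs or new oligodendrocytes will take another experiment.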